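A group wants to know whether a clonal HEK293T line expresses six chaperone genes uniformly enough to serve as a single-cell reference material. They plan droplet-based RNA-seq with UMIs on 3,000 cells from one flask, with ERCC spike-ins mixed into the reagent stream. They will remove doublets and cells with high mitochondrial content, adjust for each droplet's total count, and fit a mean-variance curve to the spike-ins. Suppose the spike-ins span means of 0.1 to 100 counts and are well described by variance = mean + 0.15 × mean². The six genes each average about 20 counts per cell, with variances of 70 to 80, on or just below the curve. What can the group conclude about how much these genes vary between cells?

At a mean of 20 counts, the spike-in curve predicts a variance of 80, of which 20 comes from counting and 60 from the quadratic term. The six genes sit at 70 to 80, so the tempting reading is that technical noise explains everything and the cells are uniform. That requires the spike-ins to suffer the same noise as cellular transcripts.

If these genes later proved variable, what would have hidden it? Sampling error is a poor candidate, since 3,000 cells pin down a variance well and 20 counts lies comfortably within the fitted range. Leftover doublets should do little after normalization. The mitochondrial filter might remove some stressed cells, but that mainly limits which population is being described.

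The adjustment for total count is more troubling. Spike-ins arrive with the reagent, so their amount is unrelated to the size of the cell, whereas the droplet's total mostly reflects cellular RNA. Dividing by that total removes cell size variation from the chaperones and introduces it into the spike-ins. A spread in RNA content of 35 to 40 percent, plausible for cycling cells, could supply roughly the whole quadratic term. Differences in reagent volume per droplet could add more, and the curve would still fit beautifully.

This follows directly from the design, so I expect the curve to overstate the genes' technical noise, although results differ between labs on whether spike-ins are noisier than endogenous genes. Subtracting only counting noise leaves a variance of 50 to 60, or a coefficient of variation of about 35 to 39 percent. That remainder could be mostly technical or mostly biological.

The group can conclude that relative expression among the retained cells in this flask has a coefficient of variation of at most roughly 40 percent, but they have not shown uniformity. My one check would be to plot normalized spike-in counts against cellular totals, where an inverse relationship would expose the inflation. I am confident that the comparison cannot establish negligible variation, although I cannot tell how far below that ceiling the truth lies.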